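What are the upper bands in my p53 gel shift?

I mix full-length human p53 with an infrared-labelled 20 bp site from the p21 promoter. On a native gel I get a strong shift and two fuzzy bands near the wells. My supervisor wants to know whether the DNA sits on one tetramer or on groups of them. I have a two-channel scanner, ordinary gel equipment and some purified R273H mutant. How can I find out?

Patterns like yours can arise when p53 tetramers associate into larger complexes, which a native gel sorts by shape and charge as well as mass. To size them, fix lightly with glutaraldehyde and run a cold SDS gel. You might expect SDS to strip off all the probe, since glutaraldehyde hardly reacts with duplex DNA. In fact, short duplexes travel with fixed p53, so you can read size and DNA content together.

1. Label a nonspecific duplex with your second infrared dye so that both probes can compete in one lane.
2. Titrate fresh glutaraldehyde from 0.01% to 0.5%. Take a low dose that captures the tetramer, usually 0.025%, because excess distorts migration.
3. Combine up to 2.5 µg p53 and up to 250 ng DNA in 50 µl. Leave for 15 minutes at 25°C, then fix for 20 minutes. Include protein alone and R273H, which should form oligomers without dye.
4. Add SDS sample buffer. Skip heating unless you have checked that retention survives it.
5. Run a 4–12% MOPS SDS gel at 150 V and 4°C for about 3.5 hours, until the 50 kDa marker is three-quarters down. Free probe may run off.
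6. Scan both channels, stain for protein, and overlay.

Look for dye near 260 kDa, the tetramer, and at steps of 200–250 kDa above it. Judge binding by dye, since protein ladders also form without DNA. Nonspecific DNA labels the single tetramer too, so rely on competition and on R, the double-tetramer dye signal divided by the single-tetramer dye signal. Expect nearly 0.6 for a good site and a quarter or less for nonspecific DNA.

Don't fit affinities, as neither the mechanism nor the extent of retention is known. Check any claim about stoichiometry or geometry with native gels and, if needed, electron microscopy.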